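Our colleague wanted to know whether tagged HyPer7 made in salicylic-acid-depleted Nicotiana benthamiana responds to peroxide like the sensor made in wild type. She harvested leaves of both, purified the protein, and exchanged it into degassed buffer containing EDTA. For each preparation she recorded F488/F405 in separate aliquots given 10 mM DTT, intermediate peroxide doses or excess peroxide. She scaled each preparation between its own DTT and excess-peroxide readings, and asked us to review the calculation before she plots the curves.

Most people would first give each preparation its own DTT minimum and peroxide maximum, as she did, and here that is correct.

The practice becomes risky in living leaves with altered redox balance, including salicylic-acid-depleted ones. There, DTT can oxidise HyPer7, probably because the cells answer reductive stress by making peroxide. The supposed minimum is then too high, and that genotype looks less oxidised than it is. Such tissue needs a comparison with mock infiltration and, if the direction reverses, a different reference.

Her measurements, however, were made on purified protein. The cells that could mount that response were gone before any DTT was added, and degassed buffer with EDTA limits peroxide formation from DTT itself. The source plant's redox balance has no bearing on what DTT does in the cuvette.

She should keep her calculation, 100 × (R − Rmin)/(Rmax − Rmin), using each preparation's own endpoints. With the usual confirmation that both endpoints have levelled off, she can plot the curves, labelling the axis as a percentage of the ratio range.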